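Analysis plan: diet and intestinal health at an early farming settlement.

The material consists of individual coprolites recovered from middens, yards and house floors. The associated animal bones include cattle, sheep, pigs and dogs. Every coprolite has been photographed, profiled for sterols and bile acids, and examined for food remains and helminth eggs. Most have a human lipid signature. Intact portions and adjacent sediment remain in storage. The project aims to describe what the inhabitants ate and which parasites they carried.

Host DNA will be checked before any specimen enters the human dataset. A coprolite with clean human lipids can be rich in dog DNA, and counting canine faeces could exaggerate human offal consumption and zoonotic infection. The evidence is too thin to supply an error rate, so we will record disagreements in our own material.

1. We will test every specimen intended for human tallies, including ordinary-looking ones. Those containing bone or capillariid eggs will go first.
2. About 0.25 g of interior material will undergo 15 minutes of bead beating and overnight proteinase K digestion at 35°C. To remove inhibitors, we will centrifuge it in binding buffer at 4°C for 6–24 hours until clear, then purify on silica.
3. Libraries will be shotgun sequenced to roughly 2–4 million reads.
4. Reads of at least 24 bases will be deduplicated and assigned by lowest common ancestor against a broad database including dog, human and livestock.
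5. We will report dog reads (D), human reads (H) and D/(D+H). Because no cutoff is validated, we will compare these with blanks, adjacent sediment and securely attributed coprolites.
6. Each candidate host's reads will be checked for short fragments and terminal C-to-T damage. We will consider eaten dog meat and later contamination, using gut microbiome composition as a further check.
7. Specimens will be attributed when lipids and authenticated DNA agree. Where dog DNA dominates despite human lipids, we will report the conflict, label the specimen possibly canine and exclude it from human tallies. Those without usable DNA will be listed as "human-like lipid profile, producer unconfirmed."

Helminth identification will rest on microscopy, since shallow sequencing can miss parasites whose eggs are visible. Even in confirmed human specimens, capillariid eggs will be treated as possibly having passed through with food.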